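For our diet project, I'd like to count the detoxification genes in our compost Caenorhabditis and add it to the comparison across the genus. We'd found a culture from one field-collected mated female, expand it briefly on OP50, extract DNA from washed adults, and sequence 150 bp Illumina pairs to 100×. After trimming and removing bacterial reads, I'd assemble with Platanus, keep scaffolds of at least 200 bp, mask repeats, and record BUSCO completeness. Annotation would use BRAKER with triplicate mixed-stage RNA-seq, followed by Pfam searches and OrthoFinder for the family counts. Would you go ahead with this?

My main concern is that you could count alleles as separate genes. A mated female suggests an outcrossing species, and outcrossing Caenorhabditis can be extremely heterozygous. She carries two haplotypes plus those of at least one male, and a brief expansion will preserve much of that variation. Platanus is designed for heterozygous diploids, but with short reads from four or more divergent haplotypes it may leave many allelic regions as separate scaffolds. A 200 bp cutoff retains them, BRAKER annotates them, and OrthoFinder will readily treat them as recent duplicates.

The result could look like an expansion of P450s, UGTs or GSTs in a compost specialist, especially beside selfing or inbred reference species. I can't tell how large the inflation would be without knowing your population's diversity, but it could rival the biological differences you want to detect. BUSCO completeness could still look excellent. Its duplicated fraction would offer some warning, though conserved genes tend to merge more readily than these variable families. Purging similar scaffolds afterwards risks removing real paralogs too.

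The other hazards worry me less. Washing and read filtering should remove most bacterial genes, and 100× is ample coverage. Some detoxification genes will be silent on OP50, but BRAKER can predict genes without direct expression support.

I would inbreed before sequencing. Take several parallel lines through about twenty generations of single-pair sibling mating, since some will probably die out, and use one healthy survivor for both DNA and RNA. That should take roughly three months. Because heterozygous regions can persist even then, check read depth over each counted gene against single-copy genes, and treat closely matching pairs at about half depth on separate scaffolds as one locus. The rest of your pipeline can stay as it is.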